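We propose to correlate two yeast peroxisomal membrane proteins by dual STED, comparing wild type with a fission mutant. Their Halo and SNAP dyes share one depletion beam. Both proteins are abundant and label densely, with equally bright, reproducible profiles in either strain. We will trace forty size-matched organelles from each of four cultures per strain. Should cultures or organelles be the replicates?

Channel misalignment is the usual objection, but the shared depletion beam keeps the two images in register. I also considered whether the strains differ in something besides position that enters the score, since that can manufacture a contrast. In evolution experiments, fleeting mutations unique to one population make replicates look less alike even when their lasting changes agree equally well.

The imaging equivalent needs a poorly sampled channel. A scarce protein becomes scattered dots in STED, probably dragging r down, which is why it is better recorded as confocal GFP against a Halo-tagged STED marker. Your proteins are densely and equally labelled in both strains, so that condition is missing.

Keep dual STED as proposed. Calculate r for each organelle, show the distributions, and average within each culture. Organelles from one flask are not independent, so test the strain difference using the four culture means per strain.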